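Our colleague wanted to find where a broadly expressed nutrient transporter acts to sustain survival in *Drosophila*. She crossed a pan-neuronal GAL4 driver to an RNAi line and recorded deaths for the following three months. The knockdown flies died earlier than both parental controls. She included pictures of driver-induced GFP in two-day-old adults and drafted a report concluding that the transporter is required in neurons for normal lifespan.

The pictures establish where the driver works at two days, but the conclusion needs it to stay there for months. Promoter specificity can change with age. In *C. elegans*, supposedly neuronal *rab-3* transgenes can express in the intestine from about adult day 5, leaving a lifespan effect attributable to neurons, intestine or both. That evidence comes from a few worm lines and does not show that her fly driver behaves likewise. She has to check, and her parental controls cannot do it, because neither combines the driver with the hairpin.

She should image the driver's reporter in young, middle-aged and old flies, using age-matched nontransgenic animals to judge autofluorescence. Most importantly, she should measure silencing of a broadly expressed fluorescent reporter inside and outside the nervous system in old flies, since knockdown can occur without visible driver fluorescence.

If another tissue is silenced, she should knock down the transporter there directly. Similar early death would make that tissue a possible explanation. Meanwhile, her report should say "required in driver-expressing cells."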